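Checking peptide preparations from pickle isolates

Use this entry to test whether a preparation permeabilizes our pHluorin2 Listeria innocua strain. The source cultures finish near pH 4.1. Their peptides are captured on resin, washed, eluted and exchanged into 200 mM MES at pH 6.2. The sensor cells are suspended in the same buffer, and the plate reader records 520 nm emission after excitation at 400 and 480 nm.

1. Use the preparations as they are. Raw acidic, lactate-rich supernatant can wipe out the sensor's two peaks, which calls for neutralization and a 440 nm check. Here, purification and buffer exchange have already removed the acid and lactate.
2. Incubate them 1:1 with cells for 30 minutes. Include buffer alone and 10 µg/mL nisin to define intact and permeabilized signals.
3. Interpret F400/F480 as usual. A fall toward the nisin value indicates membrane damage, because leaky cells take on the buffer's lower pH.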